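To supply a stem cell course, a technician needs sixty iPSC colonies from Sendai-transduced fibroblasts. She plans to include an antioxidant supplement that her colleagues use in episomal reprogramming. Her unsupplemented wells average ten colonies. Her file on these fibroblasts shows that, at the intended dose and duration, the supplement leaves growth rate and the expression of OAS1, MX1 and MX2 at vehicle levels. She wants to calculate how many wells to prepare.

Colonies require both a persisting vector and successful conversion, so expected yield equals baseline × relative vector persistence × conversion gain.

An additive that induces interferon genes, such as CM272, may push Sendai persistence toward zero, which no gain can repair. This supplement leaves those genes unchanged, so she can take persistence as one and plan normally.

With the unmeasured gain also set to one, she needs 60 / 10 = 6 wells, plus her usual spares. She can include the supplement and compare colonies per cell seeded with vehicle wells around day 30.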